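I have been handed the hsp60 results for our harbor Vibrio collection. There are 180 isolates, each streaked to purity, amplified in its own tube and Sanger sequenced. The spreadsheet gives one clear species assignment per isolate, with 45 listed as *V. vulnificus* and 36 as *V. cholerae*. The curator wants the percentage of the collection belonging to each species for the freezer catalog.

The usual calculation is to divide each species' count by the total, and it goes wrong when the counts are hsp60 reads from mixed community DNA. In that setting, *V. vulnificus* and *V. cholerae* tend to look too abundant, possibly through primer affinity and their having the gene on both chromosomes. I would then want mixtures of counted cells for calibration.

Here, though, every isolate was purified and amplified separately. The sequence only supplies a name. An isolate that amplifies strongly or carries two copies still occupies exactly one row, and all 180 received an assignment. Differences in read yield have no route into this tally.

So I will use ordinary proportions. For *V. vulnificus*, 45/180 is 25%, and for *V. cholerae*, 36/180 is 20%. I will do the same for the remaining species, check that the counts sum to 180 and head the column "percentage of isolates in the collection." That is exactly what the curator asked for, and it needs no efficiency correction.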